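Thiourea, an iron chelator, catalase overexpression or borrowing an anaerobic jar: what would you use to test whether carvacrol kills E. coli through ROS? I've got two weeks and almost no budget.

Borrow the jar. If carvacrol kills just as well without oxygen, ROS aren't required, and since it mainly damages membranes, that is the result I'd expect. Thiourea and chelators can protect simply by slowing metabolism, while catalase overexpression costs time and only addresses peroxide.

Use week one to find a dose giving a 2 to 3 log kill in 30 to 60 minutes, trying 100 to 400 µg/mL. In week two, compare aerobic and anaerobic killing in three independent cultures, with solvent controls. Use buffered glucose medium, pre-reduce the anaerobic broth and plates overnight, and include an oxygen indicator. Carvacrol is volatile, so use capped glass tubes with matched headspace.

The catch is that a jar takes a while to remove oxygen, and carvacrol acts quickly. Grow the cells in septum-capped tubes inside it, then inject the carvacrol and sample by syringe. Return those plates to the jar promptly, since ROS damage can continue after plating.

Protection would support ROS without proving it, because fermenting cells differ in many ways. Follow it up with 250 to 500 µM bipyridyl or 100 mM thiourea, each also tested alone. If the jar falls through, use those two, plus catalase-deficient mutants if a neighbour has them. Even when harmless alone, bipyridyl can increase the radical signal and killing with a membrane-active compound, though it protects against others. So treat a lack of rescue as inconclusive unless you can check, with a probe such as hydroxyphenyl fluorescein, that it lowers the signal in carvacrol-treated cells.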